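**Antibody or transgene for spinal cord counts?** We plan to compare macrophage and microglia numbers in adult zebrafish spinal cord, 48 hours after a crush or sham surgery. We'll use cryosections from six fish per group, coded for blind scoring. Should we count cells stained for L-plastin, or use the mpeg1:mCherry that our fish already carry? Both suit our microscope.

**Best answer:** With the transgene, cells must keep producing their own label under the very condition you're testing. Disturbed cells often display less of an identifying signal, and so drop out of the count. Immunologists meet this in tumours, where probes for a T cell's receptor can miss impaired cells, probably because their receptors are too sparse or bind too weakly.

If the crush leaves macrophages dark, your sham count will be fine and your injured count low, shrinking the response. In spinal cord that's only a suspicion. In adult retina, though, mpeg1:mCherry labels essentially every leukocyte in controls and misses many apparent macrophages 24–72 hours after a destructive lesion.

So take the antibody. Count every intact DAPI-stained nucleus surrounded by L-plastin, red or not, then record the reporter-negative fraction in each group to see whether cord behaves like retina. L-plastin labels other leukocytes too, so stain neighbouring sections for Mpx to find neutrophils, and with H&E to confirm macrophage morphology. If neutrophils are common, subtract them or report total leukocytes.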